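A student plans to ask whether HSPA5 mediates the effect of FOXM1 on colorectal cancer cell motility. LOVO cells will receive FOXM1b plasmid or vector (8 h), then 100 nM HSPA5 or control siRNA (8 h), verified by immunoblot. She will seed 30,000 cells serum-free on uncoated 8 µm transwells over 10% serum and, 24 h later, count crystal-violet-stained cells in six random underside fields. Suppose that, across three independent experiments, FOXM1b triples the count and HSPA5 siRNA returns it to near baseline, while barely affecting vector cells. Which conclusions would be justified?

We are counting cells beneath a filter, so let's ask whether growth could masquerade as movement. FOXM1 does promote proliferation, but tripling the count that way needs about 1.6 extra doublings in 24 hours. LOVO cells take roughly a day or more to double, and we seed equal numbers without serum above the filter. Growth might contribute a little, but it cannot plausibly explain threefold.

Could HSPA5 knockdown simply make cells sick? General toxicity should also lower the vector count, which barely moves. Selective killing would need to remove about two thirds of the FOXM1b cells, which is unlikely over this interval and easily checked in a parallel well. An off-target effect remains possible with one siRNA, so a second sequence or rescue would strengthen the attribution.

We can conclude that FOXM1b increases serum-directed migration of LOVO cells and that most of this increase requires HSPA5, while basal migration is little affected by this degree of knockdown. That supports mediation, particularly if her immunoblots show FOXM1b raising HSPA5. It does not establish direct transcriptional control or that HSPA5 is sufficient, and uncoated filters do not test matrix invasion.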